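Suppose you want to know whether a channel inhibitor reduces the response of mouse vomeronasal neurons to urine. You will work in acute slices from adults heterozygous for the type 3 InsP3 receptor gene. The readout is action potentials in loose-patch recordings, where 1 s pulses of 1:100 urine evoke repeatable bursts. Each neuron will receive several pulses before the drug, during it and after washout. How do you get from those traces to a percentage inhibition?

Start with what produces the signal. Urine opens transduction channels, and the resulting current depolarizes the neuron. Vomeronasal neurons have input resistances in the gigaohm range, so a few picoamperes can bring them to threshold. A loose-patch electrode then registers each action potential as a countable event.

The small size of that current is a problem when the current itself is measured. In whole-cell voltage clamp at −70 mV with a high-chloride internal, 1:100 urine gives about 3 pA in these mice, and a partial block amounts to a fraction of that. There, one would try 10 nM estradiol disulfate (E1050), which gives several hundred picoamperes in responsive apical neurons. Your readout, however, is spikes, and urine already evokes them repeatably. The ordinary analysis applies.

1. A spike count contains both spontaneous and evoked firing. Choose a fixed response window, and count spikes in it and in an equally long window before the pulse.
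2. Subtract to isolate the evoked part: R = N(after onset) − N(before onset). Give vehicle pulses to confirm that the flow alone does not drive firing.
3. Counts fluctuate between trials, so average R over the pulses in each condition, keeping the interval between pulses constant.
4. Neurons differ in how strongly they fire, so divide by each neuron's own control. The remaining fraction is R(drug)/R(control), and percentage inhibition is 100 × [1 − R(drug)/R(control)].
5. A deteriorating cell also fires less. Confirm recovery on washout, and run vehicle-only recordings of the same duration.
6. Pulses from one neuron are repeated measures, so summarize one value per neuron and keep track of which mouse it came from.

Firing is not proportional to current, so describe the result as inhibition of urine-evoked firing. Go ahead with the 1 s urine pulses as planned.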